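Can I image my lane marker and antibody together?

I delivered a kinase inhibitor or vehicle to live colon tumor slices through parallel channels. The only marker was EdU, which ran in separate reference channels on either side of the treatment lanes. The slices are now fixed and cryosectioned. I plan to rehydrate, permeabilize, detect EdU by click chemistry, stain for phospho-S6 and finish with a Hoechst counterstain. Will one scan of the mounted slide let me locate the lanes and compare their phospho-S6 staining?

A delivery map survives staining when its marker is held in place through the wet steps. Hoechst or SYTOX Green given to live tissue binds DNA noncovalently, and can spread to every nucleus when cryosections are wetted, even after fixation. With those markers, you would photograph the sections dry and align the antibody image afterward.

Your marker is EdU, which cells built covalently into their DNA during culture. Buffer cannot move it to other nuclei, and fixed cells cannot incorporate any that is left over. The click reaction attaches the fluorophore covalently too. Your Hoechst is only a final counterstain and is meant to label everything. One scan of the mounted slide is therefore the right approach.

Follow your planned order, find the centers of the EdU bands, and place the treatment lanes between them from the device's geometry. Expect speckled bands, because only cells that were replicating DNA will be labeled. Then compare the phospho-S6-positive fraction of tissue area in equally sized strips over the inhibitor and vehicle lanes.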